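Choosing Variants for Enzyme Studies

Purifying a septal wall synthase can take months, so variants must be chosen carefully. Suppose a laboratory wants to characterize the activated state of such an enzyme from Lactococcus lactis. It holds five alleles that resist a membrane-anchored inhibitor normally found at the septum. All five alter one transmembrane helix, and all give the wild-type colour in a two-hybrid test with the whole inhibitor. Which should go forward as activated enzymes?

None qualifies on these data. The selection rewards an ordinary enzyme that no longer recruits its inhibitor just as it rewards an activated one, and full-length two-hybrid colour can survive a nearly complete loss of recruitment. The laboratory could therefore spend months purifying enzymes with normal activity.

The decisive sorting is done by microscopy. Replace the native gene with each allele, since a remaining wild-type copy would attract inhibitor. Express fluorescent inhibitor together with a separate division marker, and calculate the proportion of marked rings that carry inhibitor. Confirm that the fusion is intact and comparably abundant, removing a responsible protease from all strains if turnover is rapid. Intact rings amid diffuse inhibitor then indicate a recruitment defect.

Next, reassess binding. Use truncations and domain swaps with a topologically similar protein to identify the portion of the inhibitor that reaches the septum. Select it by localization, whether or not it arrests growth, and omit this approach if no stable portion localizes. Run it beside the whole inhibitor in two-hybrid tests against wild type and each variant. Confirm by co-immunoprecipitation in L. lactis, expressing recovery relative to wild type over biological replicates.

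Three controls complete the classification. Localization should disappear on depletion of the synthase but survive depletion of another complex member. Changes on the inhibitor's side of the proposed interface should abolish both localization and growth arrest, which a structural prediction cannot establish. Finally, cell length should be measured without inhibitor, because activated division mutants tend to be short.

Advance alleles that retain recruitment or shorten cells, remembering that some may merely tolerate the inhibitor. Set aside those combining lost recruitment, reduced segment binding and normal length. How often full-length assays mislead is unknown, so classify each allele individually.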